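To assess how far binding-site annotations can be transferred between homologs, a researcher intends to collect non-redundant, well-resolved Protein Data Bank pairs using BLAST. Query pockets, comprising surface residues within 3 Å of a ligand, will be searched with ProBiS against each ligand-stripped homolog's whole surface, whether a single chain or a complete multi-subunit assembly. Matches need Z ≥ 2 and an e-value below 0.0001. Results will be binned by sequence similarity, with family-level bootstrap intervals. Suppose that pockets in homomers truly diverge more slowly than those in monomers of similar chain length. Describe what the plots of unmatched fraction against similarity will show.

Your unmatched fraction combines pockets that have really diverged with conserved pockets that ProBiS misses, so the question is whether misses differ enough between classes to hide or reverse the true difference.

Target size is the obvious candidate, since similar chain length still leaves a homomer with a larger surface to search. However, ProBiS aligns local patches, and adding subunits elsewhere does not alter a conserved patch. Even if the e-value grew in proportion to target size, a dimer or tetramer would incur only a roughly two- to fourfold penalty. That matters for borderline hits, whereas well-conserved pockets should generally pass by a wide margin. Extra subunits also offer more chances of a match, but the copies are nearly identical and your thresholds make chance hits uncommon. To overturn the result, these effects would have to move as many pairs across the threshold as the biological difference does, which seems unlikely for ordinary oligomers. Searching complete assemblies also keeps interface pockets intact.

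The 3 Å definition is another source of misses, because it produces small queries that can fail after modest side-chain or loop movements. That should add a baseline of failures to both classes. It would distort the comparison only if their pocket sizes or flexibility differed substantially, and a gap between nearly identical homologs would warn you of that.

I expect both curves to be low and close together at high similarity, probably a little above zero, and to rise as similarity falls. The monomer curve should rise sooner, leaving homomers with the smaller unmatched fraction, most clearly at intermediate to low similarity. Whether the bootstrap intervals separate will depend on the size of the effect and the number of families per bin. Annotations should thus transfer to more distant homologs among homomers.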